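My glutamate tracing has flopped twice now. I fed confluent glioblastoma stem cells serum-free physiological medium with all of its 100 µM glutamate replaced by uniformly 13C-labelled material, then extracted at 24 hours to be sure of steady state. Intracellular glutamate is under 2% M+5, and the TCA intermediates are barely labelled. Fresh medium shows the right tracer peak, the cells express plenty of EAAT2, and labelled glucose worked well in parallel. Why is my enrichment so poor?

My best bet is that the tracer ran out. Confluent glioblastoma stem cells with EAAT2 can clear 100 µM glutamate within about three hours, leaving the rest of the day for synthesis from unlabelled glutamine and glucose to wash the label away. Not every culture does this, so measure M+5 and unlabelled glutamate in the spent medium:

1. If the tracer is gone, extract earlier. For steady state, use fewer cells and more medium, and replenish the tracer.
2. If unlabelled glutamate has accumulated, secretion is diluting the tracer, so wash first and label briefly.
3. If little has changed, uptake is slow relative to synthesis. Check surface EAAT2, and try briefly lowering glutamine.

An exhausted 24-hour sample cannot show when the tracer ran out. Next time, sample cells and medium at 15 minutes and one, two and four hours, using half the density and triple the volume. Include a TFB-TBOA control to confirm that uptake is through EAATs.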